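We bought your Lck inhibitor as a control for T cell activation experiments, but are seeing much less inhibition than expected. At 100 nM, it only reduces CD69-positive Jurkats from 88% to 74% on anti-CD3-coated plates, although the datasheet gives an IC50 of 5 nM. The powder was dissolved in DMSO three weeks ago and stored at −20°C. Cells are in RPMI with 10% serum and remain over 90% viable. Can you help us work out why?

The most likely explanation is that 100 nM is too low for intact cells. An IC50 of 5 nM usually refers to purified enzyme, so check the assay described on the datasheet. In cells, competition from millimolar ATP, serum binding and limited uptake can raise the concentration needed by tens to hundreds of times. Try threefold dilutions from 10 µM to about 5 nM, keeping DMSO constant at 0.1%. Preincubate for 30 to 60 minutes before the cells touch the coated plate, because signalling starts on contact, and leave the inhibitor in throughout.

Strong stimulation is probably contributing. At 88% positive, the response is near its ceiling, and residual Lck activity can be enough to turn CD69 on overnight. Run the inhibitor series at your current coating concentration and at one giving roughly half the maximal response, found by testing 0.1 to 10 µg/mL anti-CD3. Read at four to six hours and compare median fluorescence as well as percentage positive. Your existing files may already show a larger drop in the median.

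A stock problem is less likely, as three weeks in DMSO at −20°C is normally fine. Warm it to room temperature, check for crystals and make the dilution series in DMSO before adding it to warm medium. Single-use aliquots avoid repeated thawing and water uptake.

If inhibition remains weak, stimulate pretreated cells with soluble anti-CD3 for two to five minutes and measure phospho-ZAP70 Tyr319 or phospho-ERK. Strong suppression there means the compound works and the CD69 conditions need adjusting. Dasatinib at 100 nM is a useful positive control for either readout. For your routine control, choose the lowest concentration that blocks the anti-CD3 response while sparing PMA-induced CD69, which bypasses Lck.

If dasatinib works but a fresh solution of our inhibitor does little at 1 to 10 µM, send us the lot number and titration data so we can investigate the batch.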